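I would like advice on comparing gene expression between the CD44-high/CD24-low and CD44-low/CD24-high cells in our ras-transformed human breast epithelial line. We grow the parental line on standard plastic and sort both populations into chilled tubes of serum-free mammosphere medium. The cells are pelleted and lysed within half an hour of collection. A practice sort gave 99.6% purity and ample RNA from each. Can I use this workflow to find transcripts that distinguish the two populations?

Keep lysing both populations promptly and identically, then run an ordinary differential expression comparison. Your workflow suits the question.

The collection medium would matter if you went on to grow the cells in it on adherent plastic. Over about two weeks, stem-like cells kept that way can give rise to epithelial CD44-low/CD24-high cells, while their non-stem counterparts fail to survive. People who need more material should therefore expand both attached in complete medium containing 10% serum, where the phenotypes can last around a month. Reports on that behaviour are mixed, so test it on your line if you ever add a growth step. Half an hour in a cold tube allows no such outgrowth.

Prepare at least three independent sorts, and record purity and viability for each. Wash the paired samples alike, check RNA integrity and make the libraries together. Include the sort as a blocking factor in the analysis. You can interpret the resulting differences as belonging to the populations you collected.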